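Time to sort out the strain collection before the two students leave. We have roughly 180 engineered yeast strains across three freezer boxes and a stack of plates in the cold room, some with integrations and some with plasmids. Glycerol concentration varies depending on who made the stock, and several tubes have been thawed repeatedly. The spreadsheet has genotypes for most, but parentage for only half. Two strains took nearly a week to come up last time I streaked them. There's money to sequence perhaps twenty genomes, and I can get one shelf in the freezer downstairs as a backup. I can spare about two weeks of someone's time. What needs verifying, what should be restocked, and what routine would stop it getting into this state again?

Restock first and verify second, but start by sitting down with both students, because their knowledge is the one thing you can't recover later. Have them fill in parentage, markers, plasmid maps and notebook references, and pick out the strains that are published, in use or hard to rebuild. Collect their plasmids and primers too.

In week one, rescue anything that exists only on a plate, then streak the priority strains and repeatedly thawed tubes, followed by the rest in batches. Use YPD for integrants and selection for plasmid strains. Freeze fresh cultures in 15% glycerol at −80 °C, making a working tube and a master for downstairs. Pool several colonies unless the streak looks mixed, and keep the originals until the replacements pass. Varying glycerol alone matters little.

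In week two, replica plate everything for markers and on YP glycerol, and check the priority strains by junction or plasmid PCR and for mating type. Include the two slow strains. A few colonies that grow normally on restreaking mean a dying stock, whereas persistent slowness with no growth on glycerol suggests petites, best replaced from an earlier stock. If time runs short, label the minor strains as unverified.

I'd sequence about four main parents, ten key strains and the two slow ones if they remain unexplained, saving the rest for surprises. Short reads at 30 to 50 times coverage will show aneuploidy, copy number and often ancestry. For plasmids, whole plasmid sequencing is much cheaper.

From then on, give one person charge of the collection, and issue a strain number only when parent, genotype, verification and both tube locations are recorded. Scrape stocks on dry ice without thawing, discard plates after a month, and make a strain handover part of leaving. Check that the downstairs freezer has an alarm and a separate circuit.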